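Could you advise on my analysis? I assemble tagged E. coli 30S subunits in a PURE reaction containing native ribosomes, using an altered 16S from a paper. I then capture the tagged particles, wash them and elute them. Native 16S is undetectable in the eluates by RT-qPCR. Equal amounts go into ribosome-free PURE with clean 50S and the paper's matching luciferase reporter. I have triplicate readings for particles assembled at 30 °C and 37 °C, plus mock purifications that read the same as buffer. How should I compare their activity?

An ordinary blank-corrected comparison will do.

Extra work is needed when native 30S subunits share the reporter reaction with the new ones. They can translate a published orthogonal Shine–Dalgarno (SD) reporter at anything from undetectable levels to around 10% of normal. Experience varies among labs, so for a one-pot assay you would check this yourself first. If the reporter leaked, you could try complementing both the standard strong SD and the anti-SD, aiming only to make native ribosomes ignore it.

Your native subunits are removed before the reporter is added. The RT-qPCR and mock purifications both support that, so keep your constructs and proceed.

1. Subtract the mean mock reading from each sample.
2. Use the same time point for both temperatures, while luciferase is still accumulating linearly.
3. Divide the mean for 37 °C by the mean for 30 °C, and estimate uncertainty from independent assemblies.

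Because you loaded equal amounts, that ratio gives the relative activity per recovered particle.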